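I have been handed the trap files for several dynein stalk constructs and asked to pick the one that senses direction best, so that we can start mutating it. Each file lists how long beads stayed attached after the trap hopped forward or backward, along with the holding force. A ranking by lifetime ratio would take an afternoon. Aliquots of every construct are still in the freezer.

That ranking could send us mutating a property of the assay. Sudden loading can create asymmetry even at matched holding forces, perhaps by altering the bond. The evidence covers just one dynein fragment, so I need a direct check.

I will thaw the aliquots and ramp each from zero force at 5–6 pN/s, both ways. Multiplying the measured loading rate by the rupture-force density and dividing by the surviving fraction gives me release rates to overlay on the old ones. I will rank by ramp asymmetry and flag any disagreement as protocol dependent.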